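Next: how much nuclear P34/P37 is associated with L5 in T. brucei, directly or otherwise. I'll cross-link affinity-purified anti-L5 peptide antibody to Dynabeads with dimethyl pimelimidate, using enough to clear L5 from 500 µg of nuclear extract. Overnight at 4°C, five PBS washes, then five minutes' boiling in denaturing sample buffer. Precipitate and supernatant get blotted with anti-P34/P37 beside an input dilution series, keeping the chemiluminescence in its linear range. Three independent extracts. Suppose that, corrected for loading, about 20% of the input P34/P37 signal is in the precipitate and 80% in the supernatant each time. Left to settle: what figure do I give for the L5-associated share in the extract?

I'll follow P34/P37 from the extract to the blot. During the overnight incubation, it can stay in solution, reach the beads with L5, or stick to the beads or antibody directly. That last route would inflate my figure, and the plan has no control beads to measure it. To change the answer much, though, a sizeable part of one fifth of all the P34/P37 would have to adsorb and withstand five washes, in competition with 500 µg of extract protein. Background on antibody-coated magnetic beads is usually, as a rough estimate, a percent or so of input or less. That can produce a visible band, but is unlikely to produce 20%. Nonimmune IgG beads would be an easy confirmation.

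Next, I consider losses that would make the figure too low. Protein released during washing would be discarded, and protein that resisted elution would stay on the beads. Either would leave a gap in the accounting, yet my precipitate and supernatant add up to the input, so neither loss is large. Because the antibody clears L5, little L5-bound material should remain uncaptured. Complexes that separated overnight would escape this check, but cold incubation is mild, the captured material withstands repeated washing, and nothing suggests that the antibody displaces P34/P37. Very transient contacts in living nuclei are a separate matter from association in the extract.

Finally, boiling could release antibody chains that add signal to the pellet lane. Cross-linking limits this, and chains at about 25 and 50 kDa resolve from the bands I am measuring. The dilution series then puts both fractions on the same linear scale.

I would report that about 20% of the P34/P37 in the nuclear extract is associated with L5, as measured by co-immunoprecipitation, and give the spread across the three extracts. That includes association bridged by 5S RNA or other proteins, which is what I set out to count.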